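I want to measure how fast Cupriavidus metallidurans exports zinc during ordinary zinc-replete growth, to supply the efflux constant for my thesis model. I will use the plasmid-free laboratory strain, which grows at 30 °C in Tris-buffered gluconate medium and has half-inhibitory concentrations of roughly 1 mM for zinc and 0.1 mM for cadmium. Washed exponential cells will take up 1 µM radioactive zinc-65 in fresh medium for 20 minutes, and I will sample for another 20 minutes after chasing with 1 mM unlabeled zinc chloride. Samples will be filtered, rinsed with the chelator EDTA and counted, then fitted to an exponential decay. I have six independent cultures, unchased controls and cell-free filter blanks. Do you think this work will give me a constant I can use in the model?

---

A chase is supposed to change only which isotope enters the cell, leaving its physiology alone. Is that true here? Zinc jumps from about 1 µM to 1 mM, a thousandfold increase that lands at this strain's half-inhibitory concentration. Without its resistance plasmids, the strain cannot treat that as a harmless excess, so the cells would be under zinc stress throughout the measurement.

Would that alter export within 20 minutes? Incoming zinc can displace label from binding sites and make it available to pumps almost immediately. The strain also retains chromosomal exporters, including ZntA, whose expression rises with zinc, and bacteria can make new protein within minutes. Both effects would speed the loss of label, while saturation of the pumps by unlabeled zinc could slow it. I cannot tell the net bias, and a smooth exponential would not exclude it. Unchased controls cannot correct it either, because they keep importing label, and six cultures would simply repeat the same disturbance.

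What about zinc stuck to cell surfaces or filters? The EDTA rinse removes accessible metal and the blanks measure filter retention, so I can dismiss that. Growth is similarly manageable, since division does not reduce the total cellular radioactivity in a fixed volume of culture.

Does a short pulse reach all the cellular zinc? It will favor the rapidly exchanging pool over tightly bound zinc in proteins. That is acceptable because the exchangeable pool is what feeds the exporters, though the constant will describe that pool.

As written, I think the experiment is unlikely to give the constant your model needs, because it risks measuring export during zinc shock. Replace the 1 mM chase with an isotope swap, quickly collecting the labeled cells and resuspending them in a large volume of warm, unlabeled medium. Keep total zinc at the same replete concentration during growth, labeling and chase. Dilution will then limit reuptake of the tracer while the cells continue their ordinary growth.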